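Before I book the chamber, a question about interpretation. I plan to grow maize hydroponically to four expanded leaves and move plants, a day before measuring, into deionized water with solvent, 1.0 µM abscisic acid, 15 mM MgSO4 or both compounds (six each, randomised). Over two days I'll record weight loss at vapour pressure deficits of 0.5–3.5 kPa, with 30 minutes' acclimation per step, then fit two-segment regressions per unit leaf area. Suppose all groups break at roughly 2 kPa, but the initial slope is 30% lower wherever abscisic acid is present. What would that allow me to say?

I read the initial slope as a measure of whole-plant conductance, since transpiration per leaf area is approximately conductance times vapour pressure deficit divided by air pressure. The breakpoint marks where transpiration stops keeping pace with the drying air, and a treatment can change one without changing the other.

My first worry is that hydroponic growth followed by a few days in deionized water could alter root hydraulics and move the breakpoint. But the solvent controls share that history and still show a break, so it hasn't been abolished. To mimic the abscisic acid effect, nutrient withdrawal would have to lower conductance by 30% only in the groups given the hormone. The magnesium sulfate groups also argue against that, since the reduction appears with or without added salt. The growing conditions limit how confidently I'd transfer 2 kPa to soil-grown maize, but they don't explain the treatment difference.

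I also wonder about osmotic stress from 15 mM MgSO4. I estimate roughly −0.05 MPa, which is small beside the several tenths of a megapascal of tension in a transpiring leaf. The salt-only group tests this directly and shows no comparable drop. Meanwhile, 1 µM abscisic acid is a plausible dose for partial stomatal closure, and 30 minutes per step is reasonable for maize stomata to adjust.

I would say that root-applied abscisic acid lowered transpiration per unit vapour pressure deficit by about 30% below the breakpoint, consistent with reduced stomatal conductance, without detectably shifting the threshold from about 2 kPa. Magnesium sulfate neither reproduced nor evidently enhanced that effect at this dose. I'd give confidence intervals for the breakpoints, since small shifts could go unresolved. The data wouldn't tell me whether the hormone acted directly on guard cells or partly through hydraulics, or whether the plant's own abscisic acid causes the breakpoint.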